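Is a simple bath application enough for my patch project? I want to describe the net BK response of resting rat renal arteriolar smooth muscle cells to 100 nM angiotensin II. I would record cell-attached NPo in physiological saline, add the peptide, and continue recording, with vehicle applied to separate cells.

Yes. A different design is needed when the question is whether angiotensin II can inhibit BK in these cells, since that inhibition shows up with calcium held high by ionomycin. You want the resting cell's net response, however. The peptide's own calcium signal is part of that response, and ionomycin would override it.

Expect no detectable change in NPo, and describe that as the net outcome at rest. Go ahead with angiotensin II alone, comparing each patch's before-and-after change with the change in your vehicle cells.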